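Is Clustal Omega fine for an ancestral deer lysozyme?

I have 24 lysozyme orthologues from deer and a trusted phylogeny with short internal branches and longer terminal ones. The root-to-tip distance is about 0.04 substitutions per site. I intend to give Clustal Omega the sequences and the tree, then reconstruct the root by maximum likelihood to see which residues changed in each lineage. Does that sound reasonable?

Aligning along a trusted tree is standard, although with Clustal Omega or PAGAN it can degrade the root in star-like families with frequent indels and around one substitution per site from root to tip. MAFFT L-INS-i is preferable there.

Your distance is only 0.04, so homologous positions should be easy to match and aligners should largely agree. Go ahead with Clustal Omega and your phylogeny. Keep the alignment untrimmed, run marginal reconstruction with likelihood-based indel inference on the same tree, and read off the changes.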